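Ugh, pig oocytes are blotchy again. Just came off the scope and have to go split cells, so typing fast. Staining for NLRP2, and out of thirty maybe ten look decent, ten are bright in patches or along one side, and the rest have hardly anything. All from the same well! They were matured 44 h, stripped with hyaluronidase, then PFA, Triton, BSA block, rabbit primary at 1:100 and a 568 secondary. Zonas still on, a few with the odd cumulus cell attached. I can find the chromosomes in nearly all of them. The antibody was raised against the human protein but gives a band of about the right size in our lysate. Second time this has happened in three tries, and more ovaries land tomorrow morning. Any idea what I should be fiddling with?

My best bet is uneven antibody access, from oocytes clumping or sitting against the plastic, compounded by marginal permeabilisation. I'd change the mixing and Triton first. Visible chromosomes don't clear either, because DNA dyes get in far more easily than antibodies.

Tomorrow, strip the cumulus completely, choose oocytes with a polar body and even cytoplasm, and rinse in PBS with 0.1% PVA. Fix in fresh 4% PFA for 30 minutes, permeabilise in fresh 1% Triton for an hour, both at room temperature, and block for an hour in 3% BSA. Keep the primary at 1:100, overnight at 4 °C, and give the secondary two hours at room temperature. Use a few hundred microlitres with gentle rocking, keeping the oocytes apart and submerged. Spin both antibodies before use, and follow each with three 15 minute washes in PBS/PVA with 0.1% Tween.

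The zona is the next suspect, as it and any cumulus remnants can trap antibody. Remove it from half the batch before fixing, using 0.5% pronase and washing as soon as it thins. If only that half stains evenly, make removal routine. Keep five or so oocytes as a no-primary control.

The third possibility is optical, since pig oocytes have enough lipid to dim the far side badly. Check today's slide or stacks after splitting your cells. If the bright side always faces the objective, image at a consistent, shallow depth. Randomly oriented bright sides suggest access, while patches outside the oocyte implicate zona or cumulus.

If it's still blotchy, co-stain with a trusted mouse antibody against a cytoplasmic protein. If both fail in the same places, shorten fixation to 15 minutes or try cold methanol. If only NLRP2 is patchy, titrate it or try another antibody, since a correct band doesn't guarantee good staining. Fix some spares tomorrow so those tests needn't wait for ovaries.

If you get a bright rim and dark centre instead, check it against freshly fixed oocytes given the primary for an hour at room temperature. Overnight incubation or storage can give NLRP2's relative MATER a false rim in mouse oocytes, though this varies between labs and may not apply in pig.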